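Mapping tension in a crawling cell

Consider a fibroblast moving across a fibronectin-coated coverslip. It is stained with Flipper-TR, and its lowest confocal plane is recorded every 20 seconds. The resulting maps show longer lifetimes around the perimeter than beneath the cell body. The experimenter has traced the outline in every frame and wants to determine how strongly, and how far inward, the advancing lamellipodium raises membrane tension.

Subtracting centre from perimeter overstates the effect. Glass-bound membrane has a lifetime roughly 0.25 ns shorter than free membrane, and the perimeter includes both. Even stationary or retracting margins therefore carry an actin-independent rim 1–2 µm wide.

Instead, plot lifetime against distance inward for at least 10 µm. Subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Protrusive tension appears as a roughly linear decline continuing well past the rim. Without this control, omit the outer 2 µm when fitting slopes.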